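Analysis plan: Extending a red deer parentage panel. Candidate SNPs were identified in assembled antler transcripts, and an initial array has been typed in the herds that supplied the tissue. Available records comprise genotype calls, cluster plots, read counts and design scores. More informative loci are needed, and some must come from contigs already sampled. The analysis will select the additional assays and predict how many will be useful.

Predicted SNPs on one contig often share supporting reads, while well-separated assays bind different sequence. Monomorphism should therefore recur within a contig much more than technical failure does, and pooling both as unsuccessful would hide the better candidates.

We will label tested contigs as failed, monomorphic, polymorphic or probably paralogous, using observed heterozygosity above about 0.9 for the last class. Untried and failed contigs will share first priority, with previous oligo sites avoided. Monomorphic contigs will enter only when these run out, regardless of design score or biological interest.

Yield will be defined as the proportion of assays that work multiplied by the proportion of working assays that are polymorphic. We will assume the initial array's yield for the first tier and divide it by 1.5 for monomorphic contigs.

These assumptions have limited support and need checking in deer, since short exons or dense variation could make failure more persistent. A pilot will estimate both proportions per class, with binomial confidence intervals, and we will revise the ranking before the full order.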